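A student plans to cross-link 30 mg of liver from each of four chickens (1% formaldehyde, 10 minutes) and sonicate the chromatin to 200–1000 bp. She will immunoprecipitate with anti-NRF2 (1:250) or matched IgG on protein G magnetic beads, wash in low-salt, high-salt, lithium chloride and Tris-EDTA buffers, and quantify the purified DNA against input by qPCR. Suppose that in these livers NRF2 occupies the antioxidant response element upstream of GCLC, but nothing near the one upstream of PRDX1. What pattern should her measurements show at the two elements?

The first thing I would consider is whether chromatin could cling to the beads or antibody and make an empty element look occupied. Formaldehyde links DNA to plenty of sticky liver protein, so some will survive washing. However, the high-salt and lithium chloride washes remove most loosely held material, and matched IgG experiences the same beads, tubes and buffers. To create a false positive, the anti-NRF2 preparation would have to retain several times more unbound chromatin than IgG. That is unlikely with comparable antibody amounts and well-sheared, cleared chromatin.

The chicken tissue raises two smaller points. Protein G binds chicken IgY poorly, but that only matters if her antibody was raised in chickens. With a usual rabbit or mouse antibody that recognises chicken NRF2, it helps, because the birds' own immunoglobulin will hardly compete for the beads. Chicken red cells are also nucleated, so trapped blood adds DNA to the input. Even if they supplied a fifth of the nuclei, they would lower specific recovery by only about a fifth, which would not erase a clear enrichment.

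She should therefore see the GCLC element recovered at a clearly higher percentage of input with anti-NRF2 than with IgG, plausibly several-fold as a rough estimate. The PRDX1 element should give similarly low recovery with both antibodies, for an enrichment near one. Both elements will amplify from input, and late amplification of PRDX1 from the immunoprecipitates is ordinary background.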